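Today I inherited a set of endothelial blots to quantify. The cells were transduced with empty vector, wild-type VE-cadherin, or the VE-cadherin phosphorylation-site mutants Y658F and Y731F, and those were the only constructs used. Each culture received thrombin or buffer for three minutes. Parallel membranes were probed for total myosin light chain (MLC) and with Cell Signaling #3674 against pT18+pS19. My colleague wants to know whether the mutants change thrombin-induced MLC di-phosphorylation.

Native MLC with a single phosphate mostly carries it on S19, which is probably why #3674 sees only the di-phosphorylated form in ordinary lysates. That reading breaks down when MLC itself has the S19A substitution. The mutant can be phosphorylated at T18 alone, and the antibody detects it on blots.

Here the substitutions are in VE-cadherin. All the MLC is endogenous, with both T18 and S19 intact, so I can read the band as di-phosphorylated MLC and quantify it normally.

I will choose unsaturated exposures, subtract local background, and divide each #3674 density by the total-MLC density for the same sample. Within each experiment, I will express these ratios relative to the thrombin-treated wild-type VE-cadherin sample. Then I will compare the rise from buffer to thrombin among constructs, treating independent transductions as the replicates. I should also confirm that the VE-cadherin constructs are expressed at similar levels.

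The existing membranes are suitable for the MLC measurement, and I will label the graph as relative MLC di-phosphorylation.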